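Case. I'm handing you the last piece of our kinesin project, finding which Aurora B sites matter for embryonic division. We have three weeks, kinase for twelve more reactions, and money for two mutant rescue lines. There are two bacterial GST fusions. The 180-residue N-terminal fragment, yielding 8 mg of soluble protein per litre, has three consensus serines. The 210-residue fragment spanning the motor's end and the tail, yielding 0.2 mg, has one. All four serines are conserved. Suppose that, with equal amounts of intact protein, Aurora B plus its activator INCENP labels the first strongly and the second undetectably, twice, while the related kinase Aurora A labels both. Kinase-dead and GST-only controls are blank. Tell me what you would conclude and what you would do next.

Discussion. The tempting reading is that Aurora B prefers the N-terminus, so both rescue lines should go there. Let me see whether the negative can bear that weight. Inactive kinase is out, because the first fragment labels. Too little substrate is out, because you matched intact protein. A hidden site is harder to exclude. The second fragment contains only part of the motor, so it probably lacks contacts it needs to fold, and its fortyfold lower soluble yield fits that. An intact band shows the right length but says nothing about conformation. Aurora A doesn't settle this, since it could label another residue or tolerate a shape that Aurora B cannot. Repeating the assay would simply reproduce the problem.

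So I conclude that the N-terminus is a substrate in vitro and that the fourth serine is unresolved. Strong labelling may only reflect accessibility, and it doesn't tell us which sites division needs.

Removing most of the incomplete domain should give that serine a fairer test. This week I'd make two shorter fusions with different boundaries, one of about 120 residues and one smaller, keeping the site's flanking sequence. Testing each beside its alanine version, in duplicate, takes eight reactions and shows whether any signal belongs to that serine.

I'd clone the rescue constructs meanwhile and commit the lines after that result. One gets the N-terminal triple alanine, and the other gets the fourth serine alone unless short, soluble pieces also stay blank. Because trimming can expose a normally buried residue, a positive would justify the line without proving phosphorylation in embryos.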